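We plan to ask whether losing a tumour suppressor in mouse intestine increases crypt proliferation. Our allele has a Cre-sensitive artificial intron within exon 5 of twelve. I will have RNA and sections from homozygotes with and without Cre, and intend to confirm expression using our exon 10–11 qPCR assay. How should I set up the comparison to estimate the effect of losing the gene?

First establish what each group expresses. The inserted donor can splice straight to exon 6, discarding the rest of exon 5. Where this happens, it affects a minority of messages without Cre and virtually all after recombination. Exons 10–11 remain in those messages, so your baseline could look healthier than it is.

Findings vary from lab to lab, so add wild-type intestine and test all three groups:

1. Run exon 5–6 qPCR beside your existing assay. Calculate percent of wild type as 100 × 2^(−ΔΔCt), where ΔΔCt is the sample's target-minus-reference Ct less the wild-type value.
2. Amplify cDNA from exon 4 to exons 6 and 7, and sequence every band, however weak.
3. Check for protein loss after Cre.

If a shortened message stays in frame and its protein still works, unchanged proliferation would say little about the gene. In that event, first try a site where skipping causes a frameshift and early stop. If skipping precedes Cre, compare proliferation against both wild-type and Cre-negative mice, and report both differences.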